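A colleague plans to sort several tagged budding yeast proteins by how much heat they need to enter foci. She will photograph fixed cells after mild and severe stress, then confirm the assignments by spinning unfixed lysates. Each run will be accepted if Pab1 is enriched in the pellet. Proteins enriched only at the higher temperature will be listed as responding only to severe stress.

This rule would misclassify the Tpk3-GFP pellet result as an absence of foci. At 37°C that protein has fixed-cell foci and becomes enriched after crosslinking, yet lacks native enrichment while Pab1 passes her check.

Since her proteins may differ, she should run native and crosslinked halves of every culture, unstressed controls included. Crosslinking means 1% formaldehyde after stress, 1 hour in ice water, then 0.1 M glycine before lysis. Wherever native enrichment is absent, she should report both results. Fixative may itself cause clustering, so she should assign recruitment only after seeing stress-induced foci in living cells at the treatment temperature.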